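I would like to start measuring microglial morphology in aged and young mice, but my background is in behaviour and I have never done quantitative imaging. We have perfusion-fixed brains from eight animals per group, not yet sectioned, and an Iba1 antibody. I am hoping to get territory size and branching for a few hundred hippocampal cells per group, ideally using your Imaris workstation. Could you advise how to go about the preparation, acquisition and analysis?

I would use thick sections, confocal stacks and Imaris Filaments, piloting one brain per age first. Aim for 30 to 40 cells per mouse, since your real sample size is eight per group.

1. Code the brains for blinding, and cut 60 to 100 µm vibratome sections, because thin sections truncate branches. Choose three or four per mouse at matched hippocampal levels.
2. Stain free-floating, mixing ages in each batch. Block in 5% serum with 0.3% Triton, then use Iba1 (typically 1:500) for 48 to 72 hours at 4°C. Follow with DAPI and a far-red secondary overnight.
3. Include an aged section without primary, because lipofuscin can mimic staining. If it interferes, try a quencher such as TrueBlack on both groups.
4. Image one defined layer, such as CA1 stratum radiatum, at 40x oil with roughly 0.2 µm pixels and 0.5 µm steps. Keep settings constant and check that staining reaches the middle.
5. Trace every complete cell from its soma, correcting false links between neighbours. Export length, branch points, Sholl intersections and convex hull volume for territory. When booking, ask for training and confirm the hull extension is installed.
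6. Compare animal means, or use a mixed model with mouse as a random effect.

Allow 10 to 20 minutes per cell initially. If workstation time is tight, Fiji's free SNT plugin provides equivalent measurements.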